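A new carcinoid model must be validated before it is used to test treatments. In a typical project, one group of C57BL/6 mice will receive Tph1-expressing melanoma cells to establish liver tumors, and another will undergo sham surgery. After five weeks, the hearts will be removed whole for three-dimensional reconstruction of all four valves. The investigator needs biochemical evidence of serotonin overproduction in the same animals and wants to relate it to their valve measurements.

Base the validation on the urinary serotonin-to-creatinine ratio. The choice of analyte matters more than any detail of the assay, because 5-HIAA, the metabolite measured in patients, can lie close to control values in mice with markedly enlarged right heart valves. Diversion of serotonin into glucuronidation may explain this, but that has not been tested in the model. Blood is a poor alternative, since peripheral samples may show no rise and right ventricular puncture can damage the specimen.

1. Enroll about ten mice per group, allowing for the loss of roughly three to death, failed collection or imaging artifacts.
2. Collect urine in individual metabolic cages during the 24 hours before termination, and freeze it without delay.
3. Thaw the urine, centrifuge it at 2,000 × g for ten minutes at 4°C, and acidify it to pH 2–3.
4. Determine the quantification limit and working dilution with pilot sham urine. Even tumor-bearing mice excrete only trace concentrations.
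5. Quantify unconjugated serotonin by C18 HPLC with electrochemical detection against 50–5,000 nM standards. LC-MS/MS with a deuterated internal standard is a reasonable alternative.
6. Assay creatinine in the same specimen, calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)], and compare the tumor group with concurrent shams.
7. Graph each value against tricuspid and pulmonary valve volumes, and confirm that the mitral and aortic valves are unaffected.

Record 5-HIAA as a supporting measurement, and never discard the model solely because it fails to rise. Any cutoff must come from local controls and be validated in a further cohort. Demonstrating selective right heart exposure requires right ventricular and peripheral blood from separate animals.

A correlation across pooled groups does not establish a dose response, and sham controls cannot exclude nonspecific tumor effects. The approach also rests on narrow evidence, with inconsistent results among laboratories. Verify it by measuring both compounds in a preliminary group.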